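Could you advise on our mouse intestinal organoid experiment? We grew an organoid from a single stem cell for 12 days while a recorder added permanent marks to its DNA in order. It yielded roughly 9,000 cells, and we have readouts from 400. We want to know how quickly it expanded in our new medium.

Most people would cluster with UPGMA, lock the topology and re-date it with an editing model. That can more than double estimated growth, possibly because misplaced cells drag divisions earlier. Instead, infer topology and times jointly in SciPhy, with a 12-day origin. Failing that, scale the UPGMA tree linearly to 12 days and fit a birth-death-sampling model. Estimate the sampling fraction, since imposing 400/9,000 can also skew growth. Support for this advice is limited, so confirm that your net rate r gives exp(12r) near 9,000.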